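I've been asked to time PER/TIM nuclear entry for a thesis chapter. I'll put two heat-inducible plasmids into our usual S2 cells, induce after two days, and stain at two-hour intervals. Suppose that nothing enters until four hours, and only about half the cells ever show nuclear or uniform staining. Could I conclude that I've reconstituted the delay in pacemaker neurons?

I'd be treating a long-kept stock as a neutral container. But stocks have histories, and their peculiarities show up in the data as if the experiment had caused them. I remember that chick embryos can make the viral protein Gag from their own inherited sequences, producing patches that get scored as vector infection.

That is an extra activity, whereas I should be thinking about a missing one. My cells provide all the transport machinery. If some were scarce, entry would be late and partial, and I'd be calling a queue a timer.

So I couldn't conclude it yet. Some S2 sublines appear low in importin α1, while overexpressing it in flies leaves period unchanged. I'll blot for it and compare co-transfected full-length importin α1 with empty vector, adding fixations at zero, one and three hours. If the lag shrinks, I'll report that import capacity contributes. If it persists, a regulated delay remains possible, and I'll test that in pacemaker neurons.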